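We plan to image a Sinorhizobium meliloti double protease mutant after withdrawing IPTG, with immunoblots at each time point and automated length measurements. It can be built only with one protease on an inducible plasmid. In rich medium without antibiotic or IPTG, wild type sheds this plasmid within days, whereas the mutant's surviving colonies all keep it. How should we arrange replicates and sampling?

Observer bias in sizing cells is covered by your automated measurements. The larger question is whether a crutch used in construction is still needed, since difficult recovery alone doesn't show that. If it were dispensable, leaked protease would blunt your phenotype needlessly, and a cured, sequenced null would be preferable.

But your mutant holds on to the plasmid under conditions in which the control readily loses it. That is exactly when depletion is appropriate.

Start at least three independent cultures on separate days. Wash and split each into induced and uninduced halves, then sample about once per doubling. Treat cultures as the replicates, plot length against residual protease from your blots, and describe the cells as depleted.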